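An RNA hairpin with no target in the fly can still activate AMPK, an energy sensor, in its neurons. Possibly it does so by engaging the silencing machinery. Against flies expressing no hairpin, a real knockdown therefore seems to have a specific effect that it may lack.

My other reading concerned acid and base fed into a well to switch a surfactant. The resulting vortices persist with a surfactant precursor left out, perhaps driven by buoyancy. Both problems come to light when one keeps the intervention and removes just its supposed active feature.

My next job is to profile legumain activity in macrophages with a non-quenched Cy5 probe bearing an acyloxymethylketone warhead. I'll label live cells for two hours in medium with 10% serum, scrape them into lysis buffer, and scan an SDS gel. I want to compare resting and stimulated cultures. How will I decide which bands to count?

I too am adding a package and interpreting one component. The warhead corresponds to the hairpin's targeting or the surfactant, and the rest of the probe could have effects of its own. I might then report an invented high-molecular-weight form of the enzyme. Unlike the flies' single signal, though, mine is spread along a gel, so I may be able to exclude the false part outright.

Related non-quenched Cy5 cathepsin probes label serum albumin without their warhead. The band near 66 kDa survives SDS-PAGE, for unknown reasons, and is strong with both active probe and inactive amide, but weak with the quenched probe. My scaffold differs, so I can only suspect it.

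I'll run a matched amide analog at equal concentration and time, plus a legumain inhibitor pretreatment. Probe incubated in cell-free complete medium should reveal any serum band. I'll count only bands that the inhibitor suppresses and the amide leaves dark.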